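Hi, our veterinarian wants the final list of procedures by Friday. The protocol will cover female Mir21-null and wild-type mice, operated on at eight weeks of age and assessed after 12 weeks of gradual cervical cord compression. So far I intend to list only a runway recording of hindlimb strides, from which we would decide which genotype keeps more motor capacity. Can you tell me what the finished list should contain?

Add swimming, touch testing and sham surgery for both genotypes. With this injury and duration, Mir21-null females have shorter strides than wild types but swim faster and hold on longer on a rotating rod, so the runway alone would rank them worse.

Request filmed swims at 25–30°C, scoring speed over continuous, wall-free stretches. Request paw withdrawal counts with a 0.4 g von Frey filament, because pain avoidance is one unconfirmed explanation. Shams will show whether the gait differs without injury. Compare strides at the same walking speed, and commit to reporting discordant outcomes separately.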